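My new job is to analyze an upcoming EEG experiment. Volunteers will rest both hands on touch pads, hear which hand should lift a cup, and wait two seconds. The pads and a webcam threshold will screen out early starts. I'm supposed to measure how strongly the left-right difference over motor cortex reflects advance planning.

Passing the screen only tells me that any movement was small. Tiny movements can still betray the instructed hand and might produce activity resembling planning. That leakage is known from one macaque, so for people it's an open question. I need continuous hand traces, referenced before the cue. For each volunteer, I'll decode the instruction from accepted trials' motion through cue and delay, using a cross-validated linear classifier. If it reliably beats shuffled labels, I'll withhold the word "planning" and compare motion-matched trials with equally sized random subsets. Otherwise, I'll keep the usual reading.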